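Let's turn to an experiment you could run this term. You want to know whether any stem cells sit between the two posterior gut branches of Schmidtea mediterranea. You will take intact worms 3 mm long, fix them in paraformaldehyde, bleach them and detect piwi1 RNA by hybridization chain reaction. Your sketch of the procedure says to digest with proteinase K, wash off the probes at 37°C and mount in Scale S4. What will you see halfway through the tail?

You will see no signal, because Scale S4 abolishes this labeling in these worms. Mount in 80% glycerol, Fluoromount-G or the slightly dimmer ProLong Glass.

Next, rescue the brightness you were giving away. Hybridize at 37°C, but do your four half-hour probe washes at 23°C, which roughly triples the signal. Why the temperature and mountant matter so much is unsettled.

Finally, your cells lie deep. After bleaching, give the worms 30 minutes at 37°C in DEEP-Clear S1, a depigmentation solution that makes their interior labeling brighter and more even. Digestion adds nothing to that, so cross out the proteinase K.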